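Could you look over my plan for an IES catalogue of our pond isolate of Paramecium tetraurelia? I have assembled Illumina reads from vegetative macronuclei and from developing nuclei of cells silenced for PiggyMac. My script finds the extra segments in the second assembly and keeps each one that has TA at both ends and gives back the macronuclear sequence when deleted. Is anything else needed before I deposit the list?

Yes, you should examine what the script discards. Two IESs separated by a few retained bases align as one insertion. Deleting between the outermost TAs also removes the spacer and one retained TA, so your test generally rejects both elements.

Map the silenced-cell reads to the macronuclear assembly and find positions where alignment ends pile up. Wherever there is no accepted IES, retrieve the rejected insertion or reassemble locally.

At each somatic junction, look for two nearby TAs, allowing spacers from one base up to the spacing your aligner reliably resolves. Search the germline segment for those TAs with the same spacer, and split it there. Record two IESs if both parts are TA-bounded, both reach about 26 bp counting one TA, their lengths sum to the net insertion, and removing them restores the somatic sequence exactly. Flag ambiguous splits.

Expect to gain perhaps a few percent at most. Splitting has not been benchmarked, and AT-rich DNA produces chance matches, so require reads across the spacer and outer junctions, and sequence some amplicons from independently prepared DNA.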